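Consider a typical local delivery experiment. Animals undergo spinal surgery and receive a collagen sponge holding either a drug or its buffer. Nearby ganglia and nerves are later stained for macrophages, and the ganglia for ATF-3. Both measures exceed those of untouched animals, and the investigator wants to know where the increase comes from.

Write macrophage density in the buffer group as V = B + S + C, where B is baseline, S is surgery's contribution and C is what the soaked sponge adds. C can be positive even without apparent contact. Subtracting baseline leaves S + C, which is easily mistaken for S. ATF-3 cannot split this sum, since surgery can induce it equally whether or not a sponge is present. We therefore need an identical operation without implantation, giving O = B + S. Then S = O − B and C = V − O. Because evidence on C is slight, estimate it for each material.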